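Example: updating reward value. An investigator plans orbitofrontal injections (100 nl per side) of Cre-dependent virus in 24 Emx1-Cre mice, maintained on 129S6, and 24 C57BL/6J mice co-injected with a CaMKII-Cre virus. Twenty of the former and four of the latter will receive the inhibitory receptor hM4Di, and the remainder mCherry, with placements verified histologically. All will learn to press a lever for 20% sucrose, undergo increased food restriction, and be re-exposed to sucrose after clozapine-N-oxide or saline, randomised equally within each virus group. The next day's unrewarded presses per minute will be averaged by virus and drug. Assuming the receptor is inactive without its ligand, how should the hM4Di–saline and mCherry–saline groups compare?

Each final average reflects the mice that entered that group. The hM4Di group contains twenty 129S6 and four C57BL/6J mice, whereas the mCherry group contains four and twenty. Randomising drug within virus preserves this imbalance, so hM4Di–saline will have about ten 129S6 and two C57BL/6J mice, and mCherry–saline the reverse.

With no ligand and an inactive receptor, neither group experiences cortical inhibition. Strain, however, carries through lever training, food restriction, sucrose re-exposure and the unrewarded test. Mice of 129 backgrounds are generally less active and tend to press less for food than C57BL/6J mice. Raw presses per minute retain that difference, while averaging by virus and drug discards the strain label. Histology does nothing to correct this.

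The groups are about 83% and 17% 129S6, so two-thirds of any strain gap appears as a virus difference. For illustration only, rates of 4 presses per minute in 129S6 and 10 in C57BL/6J would give means of 5 and 9. The strains would have to perform almost identically for this to be negligible, which is unlikely.

The hM4Di–saline group should therefore press less than the mCherry–saline group, because of strain composition, and this should not be read as ligand-independent receptor activity. Inhibition is better assessed by comparing clozapine-N-oxide with saline within each virus and strain, with pressing also expressed relative to each mouse's training baseline. Since the mCherry group would test off-target drug effects mostly in the other strain, the best remedy is to allocate twelve mice of each strain to each virus before surgery.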